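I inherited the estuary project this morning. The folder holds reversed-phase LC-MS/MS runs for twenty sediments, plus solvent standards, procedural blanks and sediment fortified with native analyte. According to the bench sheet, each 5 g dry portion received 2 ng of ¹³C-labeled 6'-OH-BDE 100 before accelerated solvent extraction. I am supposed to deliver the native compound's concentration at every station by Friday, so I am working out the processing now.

These chromatograms come from a compound that changes during preparation. Some 6'-OH-BDE 100, native and labeled alike, becomes an unidentified OH-pentaBDE, probably by rearrangement. It keeps the same transitions but elutes a little sooner. The extraction encourages this, so my solvent standards will understate it. If I dismiss the early peak as interference, I lose roughly the converted fraction of my signal and might call a contaminated station clean. The label only rescues that approach if it converts equally and enough parent survives.

I will first lay a fortified extract over a standard, identify the product in both channels, and note its offset and share of the area. I have no established conversion fraction to borrow.

My window must hold both peaks with room for matrix shifts, and I will locate them afresh from the label in each run. A native peak counts only if it lines up with its labeled counterpart and has the confirmation transition. Anything else could be another OH-pentaBDE and stays out. Where the parent is missing, I will still inspect the product position and flag anything found only there.

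The essential step is adding before dividing, in every standard, blank and sample:

R = (native parent area + native product area)/(labeled parent area + labeled product area).

I will fit the standards to R = a × (native/labeled concentration ratio) + b. With my amounts, C = [(R − b)/a] × 2/5 ng/g.

This assumes similar responses for parent and product, which remains unverified. I will compare the product's share between channels, because disagreement would suggest unequal conversion, an impure standard or a coeluting isomer.

Finally, I will calculate label recovery and corrected native spike recovery from the sums and report both. Sediment values could still be nearly twofold low, and my fortified portions will help me judge that.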